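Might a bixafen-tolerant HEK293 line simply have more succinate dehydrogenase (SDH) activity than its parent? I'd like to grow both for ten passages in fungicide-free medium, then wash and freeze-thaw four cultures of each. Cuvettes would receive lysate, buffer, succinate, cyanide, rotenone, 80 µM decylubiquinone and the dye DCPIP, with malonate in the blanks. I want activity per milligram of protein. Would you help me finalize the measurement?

A rushed conclusion from this kind of assay can mistake a recipe-dependent potency for a fixed property of the fungicide. That happens with bixafen in freeze-thawed HEK293 cells, where added decylubiquinone changes the degree of inhibition. It requires bixafen in the reaction, however. Your cells will have spent ten passages without it, and none goes into the cuvettes. Whatever the mechanism of that effect, there is no fungicide inhibition here for quinone to alter. Decylubiquinone is the right electron acceptor for your question.

Give both lines the same mixture and temperature, and follow the fall in DCPIP absorbance at 600 nm. Take the initial linear slope and subtract the blank, in which malonate blocks SDH. Divide by the dye's extinction coefficient and the path length, multiply by reaction volume, and divide by the milligrams of protein added.

Average repeated readings within each culture, so that each line contributes four independent values. Keep your 80 µM decylubiquinone, and report the ratio of tolerant to parental activity with its confidence interval.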